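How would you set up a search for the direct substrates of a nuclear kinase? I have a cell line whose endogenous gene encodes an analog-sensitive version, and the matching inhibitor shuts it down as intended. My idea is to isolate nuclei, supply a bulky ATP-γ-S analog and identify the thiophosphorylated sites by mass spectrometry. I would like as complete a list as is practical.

First find out whether the line labels well enough, and be ready to express more of the engineered kinase in it. Inhibitor sensitivity doesn't answer that question. The CDK12 knock-in in HCT116 is inhibitable, yet its nuclei give a short list without the known substrate. Extra analog-sensitive CDK12 recovers that substrate and lengthens the list roughly fourfold. The benefit is established for that system, so let the following steps decide for yours.

1. Incubate equal quantities of knock-in and wild-type nuclei with analog. Alkylate them and probe a blot for thiophosphate ester, with a thiophosphorylated protein as the positive control. If the control fails, sort out the assay before interpreting anything.

2. If the knock-in signal is much stronger than wild type, do a small mass spectrometry run. Should it recover known substrates, map without overexpression, which would add a risk of false hits.

3. If the signal hardly clears wild type, or the pilot lacks known substrates whose peptides are detectable, express a Flag-tagged copy of the analog-sensitive kinase in the knock-in. Establish by immunoblot that there is more kinase, and by Flag purification and mass spectrometry that it binds its usual partner.

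4. Label the nuclei. A recipe that works for CDK12 uses hypotonic buffer with 2 mM MgCl₂, 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S for two hours at 30°C. Digest 1 mg of protein and isolate the thiophosphorylated peptides for analysis.

5. Count only sites found in both of two biological replicates. Strike out those from wild-type nuclei supplied with analog or from your mapping line supplied with normal ATP.

6. Validate by phosphoproteomics of inhibitor-treated cells with no added kinase, since the earlier controls cannot exclude off-target labeling. Also inhibit any paralog that can compensate. For CDK12, only a minority of sites go down, and the rest remain open questions.

7. Losses in cells can be indirect, so finish by testing your key candidates with purified kinase.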